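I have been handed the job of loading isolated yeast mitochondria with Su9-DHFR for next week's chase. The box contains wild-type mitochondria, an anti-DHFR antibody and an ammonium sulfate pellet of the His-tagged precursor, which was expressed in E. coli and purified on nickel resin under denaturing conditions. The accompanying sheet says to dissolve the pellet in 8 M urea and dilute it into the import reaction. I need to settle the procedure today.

Rejecting urea just because the label says Su9 would be a mistake here. Precipitation and denaturation can hurt when a strong presequence has been translated in reticulocyte lysate, probably because it loses the targeting factors it picked up there. My protein was purified from bacteria and has never met that lysate, so it has no such partners to lose.

I will follow the sheet. I will dissolve the pellet in 8 M urea, dilute a small volume directly into warm, energised mitochondria and mix immediately. Then I will blot for protease-protected mature protein, alongside a control without membrane potential.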